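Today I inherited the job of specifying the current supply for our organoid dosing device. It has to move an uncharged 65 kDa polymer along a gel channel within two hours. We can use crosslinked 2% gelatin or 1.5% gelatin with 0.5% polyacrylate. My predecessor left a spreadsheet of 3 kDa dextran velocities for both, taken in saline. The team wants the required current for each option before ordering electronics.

The standard calculation would treat those velocities as the speed of the liquid, which wrongly assumes that every neutral molecule keeps pace with it. Near my cargo's size, mobility could be about half the small-tracer value in gelatin and about one and a half times that value in the blend. I would underpower one design, overpower the other and understate the blend's advantage roughly threefold. A shared correction factor couldn't fix both.

Different pore structures may explain this, but that is unconfirmed. The evidence is scant and other labs' findings are mixed, so I'll check before we buy.

1. I'll run neutral 3, 10 and 70 kDa dextrans in both recipes, with at least three channels per gel. This matters most, because 70 kDa stands in for our polymer.
2. I'll work in the organoid medium. Serum can take something like two fifths off the mobility in gelatin.
3. I'll measure each gel's resistance R, since gelatin raises it and polyacrylate lowers it. With current I and channel length L, the field is E = IR/L.
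4. I'll track each front under current, then for the same time without it to estimate diffusion. That gives μ = (v_on − v_off)/E.
5. I'll plot μ against size, allowing either slope, and report each size's ratio between gels. A ratio transfers across sizes only if S = μ_large/μ_small matches between gels within error. If μ changes with size, I'll label it tracer transport.
6. If the big dextran is faster, I'll check for residual charge while accepting that the effect may be real.
7. To cover distance d in time t, I'll specify I = dL/(μRt), using each gel's own resistance and 70 kDa mobility.
8. I'll recheck resistance during a full two-hour run, because an increase could mean polyacrylate is escaping.

I'll have to remeasure if we change the polymer, density or crosslinking. A charged cargo would also undergo electrophoresis, which these tracers won't capture.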